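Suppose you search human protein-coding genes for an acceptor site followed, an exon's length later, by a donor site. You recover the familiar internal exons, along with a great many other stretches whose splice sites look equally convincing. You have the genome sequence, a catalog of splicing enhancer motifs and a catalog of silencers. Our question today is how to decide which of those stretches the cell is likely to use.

These lists arise because splice signals are short enough to pair up by chance. An accidental pair encloses ordinary intron, so it usually resembles whatever lies beside it. A real exon typically has more enhancers and fewer silencers than its neighbors. Look only inside, and you reward accidents in favorable regions while missing exons in unfavorable ones.

So measure how much the candidate stands out. Write this down: exon coverage minus flank coverage, divided by whichever is larger. Call it zero if both are zero. Coverage means the share of sense-strand bases touched by at least one motif, and you calculate it separately for each catalog. To keep splice signals out, ignore three bases at each exon edge, twenty intronic bases before it and six after. Scan the next hundred on either side and pool their counts.

Expect real exons to average around plus a quarter for enhancers and minus 0.4 for silencers, with pseudo-exons near zero. The improvement comes mainly with silencers. The groups still overlap, though, and terminal exons don't qualify, because you need two flanks.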